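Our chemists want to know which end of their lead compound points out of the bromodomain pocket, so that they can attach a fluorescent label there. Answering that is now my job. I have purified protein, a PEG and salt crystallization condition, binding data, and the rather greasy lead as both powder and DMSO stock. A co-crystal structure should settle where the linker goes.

The linker decision needs bound crystals, and a greasy compound can precipitate enough to block growth once its DMSO is diluted. If that happens, I will change solvent first, because lowering the dose risks occupancy. Beside DMSO, I will try powder dissolved at 10 mM in 25% Cremophor EL, 24.5% ethanol, 40% PEG 400 and 5 mM Tris-HCl pH 8.0, adding 0.2 µl per 2 µl drop. Micelles probably keep it dispersed. Support for the recipe is slight, so I will compare protein-free drops and check an omit map before advising anyone.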